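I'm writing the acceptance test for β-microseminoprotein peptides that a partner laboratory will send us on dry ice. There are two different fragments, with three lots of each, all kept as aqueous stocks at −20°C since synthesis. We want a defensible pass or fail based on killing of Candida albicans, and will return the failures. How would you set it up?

Think first about what a failure would mean. A functional test gives the same blank result for a broken molecule as for a sound one with an inhibitor clinging to it. When samples have a long history, you can't exclude the second possibility by choosing pure assay ingredients.

Your fragments are a case in point. After frozen storage, such peptides can look inactive in acidic buffer to which nobody has added calcium, probably because they have already bound traces of it. You could end up returning usable lots and blaming the shipment.

EDTA can restore their activity, so write into the procedure that no lot fails without being tested with it. Put about 10,000 cells per tube in low-salt buffer at pH 4. For each lot, run 25 µM peptide with and without premixing with 25 µM EDTA. All lots can share a buffer control and an EDTA-only control, matched for volume and pH. Replicate everything, incubate for four hours at 37°C, plate, and compare each treatment with its peptide-free counterpart.

Fragments differ in potency, so obtain fresh peptide of both sequences, run it with EDTA, and set two pass marks. Then allow three verdicts: active as supplied, active with EDTA, and failed. Reserve the last for lots that repeatedly miss the mark, even with a twofold excess of EDTA, while the fresh peptide works and the corresponding EDTA control leaves the cells alive.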